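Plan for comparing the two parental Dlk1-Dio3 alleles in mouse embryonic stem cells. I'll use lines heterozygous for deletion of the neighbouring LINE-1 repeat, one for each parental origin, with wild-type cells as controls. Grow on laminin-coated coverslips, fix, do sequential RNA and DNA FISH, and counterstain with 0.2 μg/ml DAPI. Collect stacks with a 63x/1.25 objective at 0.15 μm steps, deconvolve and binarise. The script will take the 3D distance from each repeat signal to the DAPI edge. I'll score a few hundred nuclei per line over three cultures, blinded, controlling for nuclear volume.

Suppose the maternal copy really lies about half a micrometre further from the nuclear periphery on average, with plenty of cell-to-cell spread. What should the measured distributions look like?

The reference surface here is the DAPI edge, which marks where chromatin ends and only approximates the lamina. Chromatin lies directly against the lamina, however, so the discrepancy should be roughly 0.1 to 0.2 μm, mostly from blur and the choice of threshold. To create or erase a 0.5 μm difference, the error would have to be several times larger and depend on which allele was being measured. Both alleles are measured in the same cell type with the same stain and script, so an offset shifts both together, while local irregularities add a little scatter. The DAPI edge is adequate for this comparison.

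The deletion identifies the alleles, because only the intact chromosome gives a repeat signal. The paternal-deletion line therefore reports the maternal copy, and the maternal-deletion line reports the paternal copy.

Expect two broad, heavily overlapping distributions, bounded near zero and probably tailing towards the nuclear interior. The maternal distribution should be displaced inward by about 0.5 μm on average, with fewer signals close to the edge, and its cumulative curve should lie to the right of the paternal one. Plenty of individual maternal signals will still be more peripheral than the typical paternal signal. Wild-type cells give two signals per nucleus, and their pooled distances should resemble an equal mixture of the two distributions, with an intermediate mean and probably no separate peaks.

As a rough guide, a standard deviation of 1 μm and 300 nuclei per line give a standard error on the difference of about 0.08 μm, before allowing for variation between cultures. Spot centres can be located more finely than the optical resolution, so the shift should be clearly measurable. Plot each culture separately, and expect the maternal mean to be about half a micrometre greater across the three, after adjustment for nuclear volume.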